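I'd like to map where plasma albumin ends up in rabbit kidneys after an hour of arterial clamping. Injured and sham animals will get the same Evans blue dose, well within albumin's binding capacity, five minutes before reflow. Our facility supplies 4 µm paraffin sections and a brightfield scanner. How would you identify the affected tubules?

Most people would worry about free dye wandering off without albumin, but at your dose nearly all of it will be bound. My concern is that the map must come from a thin, solvent-treated slice. A label can colour an entire organ yet be undetectable there, perhaps because too little lies in the beam or too much has washed away.

Post-ischemic rat kidney can behave this way, showing blue blood in vessels and no visible dye in albumin-filled tubules. For rabbits that is only a suspicion, but relying on blue could leave badly affected regions blank on your map.

I would identify tubules by albumin immunohistochemistry. Choose an antibody against rabbit albumin raised in another species, and dilute it until shams stain only lightly, in vessels and small tubular droplets. Quench endogenous peroxidase and check injured tissue without primary. Count luminal or diffuse cytoplasmic staining by zone. Comparing adjacent unstained sections should reveal whether the dye misses leak in rabbits too. Meanwhile, use it only to judge gross leak and where blood returned.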